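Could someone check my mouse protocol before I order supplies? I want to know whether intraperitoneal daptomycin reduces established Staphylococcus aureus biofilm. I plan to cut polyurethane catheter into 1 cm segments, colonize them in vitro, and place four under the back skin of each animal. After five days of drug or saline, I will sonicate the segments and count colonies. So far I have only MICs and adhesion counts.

Split the segments lengthwise before you colonize them, and implant each with its opened lumen facing down against the tissue. Do this in both groups, and check that nothing has flipped before closing.

Under the skin, no blood flows through a tube, and host tissue and immune cells plug it. Bacteria inside may therefore see little daptomycin, yet sonication still releases them onto your plates. Treated counts drift toward saline counts, so an active drug can look useless. Laying the colonized inner surface against tissue gives the antibiotic a route in.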